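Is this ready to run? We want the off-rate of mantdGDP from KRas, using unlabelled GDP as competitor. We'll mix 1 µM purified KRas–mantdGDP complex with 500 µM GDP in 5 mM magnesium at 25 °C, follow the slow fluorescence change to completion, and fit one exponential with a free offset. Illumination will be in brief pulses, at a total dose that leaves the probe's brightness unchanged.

Most people would ask about bleaching over so many hours, but your light dose takes care of that.

A subtler question is whether you can assign a whole slow signal to one process, since a fitted rate soaks up whatever else contributes. In wastewater sequencing, for instance, mutations missing from the reference patterns end up distorting the proportions of viral lineages. With nucleotide-free KRas, some 20–30% apparently becomes able to bind only slowly, and its late uptake of probe can be mistaken for competitor release.

That requires empty protein waiting to bind probe, and yours starts loaded. The signal falls when probe leaves, and the 500-fold excess of GDP makes rebinding negligible, whatever state the emptied protein adopts. Run it as written, and report the exponential's rate constant as the off-rate.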